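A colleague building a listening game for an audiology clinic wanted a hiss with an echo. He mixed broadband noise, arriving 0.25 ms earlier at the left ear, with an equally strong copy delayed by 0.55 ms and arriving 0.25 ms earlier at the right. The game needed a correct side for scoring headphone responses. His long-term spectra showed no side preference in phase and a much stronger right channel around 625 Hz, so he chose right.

He should expect left. Plot both ears' gains, 2|cos(πf(D±T))|, across all frequencies f, with delay D, interaural time difference T, and the plus sign for the left ear. Level differences pull toward the echo when they agree throughout, as when D equals T. His alternate, so they give little net pull despite the imbalance at 625 Hz. Meanwhile, the overlap favors the first sound even with neutral long-term phase, plausibly because listeners emphasize timing while each band's envelope rises. He should confirm with a few listeners before fixing the scoring.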